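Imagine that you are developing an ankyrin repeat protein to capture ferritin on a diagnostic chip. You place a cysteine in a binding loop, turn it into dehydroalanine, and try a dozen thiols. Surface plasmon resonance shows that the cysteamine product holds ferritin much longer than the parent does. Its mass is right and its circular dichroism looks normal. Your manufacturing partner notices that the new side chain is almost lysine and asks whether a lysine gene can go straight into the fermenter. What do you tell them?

Tell them to plan on keeping the chemistry. The slow release belongs to the material you measured, and the lysine protein may have none of that advantage. It could even bind worse than the parent.

Why, when the side chains look so alike? Think about the alpha carbon. In dehydroalanine it is flat, so its handedness has been erased. Adding the thiol restores a stereocenter, in both D and L forms. Your chip saw a mixture, and a fermenter makes only L. Perhaps the D form is the good binder, or perhaps the reactions shifted the loop. Neither would alter the mass, and circular dichroism could miss both. These explanations remain unproven, and we have too few examples to say how often the swap fails.

So you test it. First, prepare the parent, the adduct, the lysine mutant, and the lysine mutant exposed to every reagent and incubation. Run all four over the same ferritin surface at matching concentrations. That fourth sample tells you whether the processing itself improves binding.

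Second, put cysteamine at neighboring positions to see whether any nearby positive charge will do. Also treat the parent and check that its mass stays put.

Third, compare concentration responses, association rates and dissociation rates. Approve the gene only if its untreated product binds as well as the adduct, and in the same way.

Meanwhile, keep making the adduct. Reduce and desalt the precursor, then start with 75–100 μM protein and 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C. Follow with 500–1,000 equivalents of cysteamine for about an hour. Those are small-scale conditions, so set the times by LC-MS and put every larger batch back on the chip.

Finally, if you want tighter binding still, try close relatives of the thiol, such as dimethylated cysteamine, and check their melting temperatures too.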